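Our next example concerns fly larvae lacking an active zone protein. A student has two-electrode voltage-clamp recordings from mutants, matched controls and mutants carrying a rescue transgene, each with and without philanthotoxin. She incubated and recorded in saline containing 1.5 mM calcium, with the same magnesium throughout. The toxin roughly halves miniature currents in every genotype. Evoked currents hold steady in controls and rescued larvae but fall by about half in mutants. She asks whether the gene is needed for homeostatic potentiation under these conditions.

Check the recording calcium before you interpret anything else. When an assay is run at 0.3 to 0.5 mM, a synapse may induce potentiation normally and be unable to express it, so an apparently complete block can disappear at physiological calcium. Such a result needs retesting at about 1.5 mM. Our student already worked at that concentration. Low calcium cannot explain her result, and we can proceed with the ordinary analysis.

First, calculate quantal content for each muscle by dividing its mean evoked current by its mean miniature current. She clamped the voltage, so she needs no correction for the nonlinear summation of potentials.

Second, confirm that the challenge worked. Miniatures shrank by about half in all three genotypes, so each had the same loss to make up. Full compensation would double quantal content.

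Third, compare treated with untreated muscles within each genotype. In controls, an unchanged evoked current divided by a halved miniature gives twice the quantal content. In mutants, the numerator and denominator have both halved, so quantal content has stayed where it was. She should put confidence intervals on those changes and test whether the effect of treatment differs between genotypes, allowing for muscles that came from the same larva.

Fourth, compare the untreated groups, and report any difference in baseline release alongside the main result.

Fifth, look at the rescue. Restoring the gene restores compensation, which ties the defect to that gene.

Finally, write the conclusion with its conditions attached. Provided the statistics bear out the pattern, this gene is required for acute presynaptic homeostatic potentiation at 1.5 mM calcium. That statement leaves open whether induction or expression fails, but she asked whether the gene is needed, and the recordings she already has answer that question.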